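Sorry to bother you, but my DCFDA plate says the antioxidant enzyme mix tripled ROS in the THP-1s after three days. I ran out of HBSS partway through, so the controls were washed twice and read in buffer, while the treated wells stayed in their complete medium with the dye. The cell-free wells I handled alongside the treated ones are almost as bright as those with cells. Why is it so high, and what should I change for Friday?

The threefold rise is almost certainly dye oxidising in the medium, since your cell-free wells are nearly as bright. Serum esterases cleave DCFDA outside the cells, and medium components and light then oxidise it. Your controls had that background washed away. If the mix contains catalase or Cu/Zn SOD, these can also oxidise the probe. Subtracting blanks won't rescue this plate, because the groups were handled so differently.

For Friday, set aside enough HBSS for everything, or use PBS with calcium, magnesium and glucose throughout. Wash all the cells twice to remove serum and enzymes, spinning at 300 g for five minutes if they're in suspension. Load with 10 µM fresh DCFDA in buffer for 30 minutes at 37°C in the dark, then wash again. Count after washing, plate about 100,000 live cells per well in a black plate, and read promptly at 485/535 nm.

Include unstained cells and a positive control, such as 100 µM tert-butyl hydroperoxide for an hour. Cell-free wells containing dye in buffer or complete medium, each with and without enzymes, will show where the background came from.

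If the treated cells are still brighter after matched washing, check by flow with a viability dye. An increase within live cells could be real and would deserve confirmation with a second probe.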